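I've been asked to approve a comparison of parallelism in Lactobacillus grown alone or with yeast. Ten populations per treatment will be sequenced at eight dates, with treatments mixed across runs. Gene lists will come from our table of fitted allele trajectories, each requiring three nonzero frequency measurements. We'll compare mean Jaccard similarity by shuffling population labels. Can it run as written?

A sequencing batch effect is the obvious concern, but both treatments share the runs.

I'm more interested in lists accumulated over time. Anything that piles up in one group and enters the score can impersonate the property I want. With Jaccard similarity, that would be private mutations detected on one date. They add to the union alone, so a treatment rich in them looks less parallel. A frequency cutoff misses brief peaks, and chance correction is too small to compensate. With raw lists, I'd compare results with and without them.

For that dilution to happen, though, those mutations must reach the lists. Ours come from the trajectory table, and something detected once can't supply three measurements. Removing single-date mutations would remove nothing. I'll approve the analysis as written and describe the result as similarity among persistent mutations.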